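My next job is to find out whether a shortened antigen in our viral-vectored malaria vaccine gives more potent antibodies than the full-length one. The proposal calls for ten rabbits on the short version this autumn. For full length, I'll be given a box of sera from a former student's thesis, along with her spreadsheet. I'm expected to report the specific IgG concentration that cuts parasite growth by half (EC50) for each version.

The full-length sera all come from a different study. That matters because EC50 can move two- to threefold between rabbit cohorts without any change of vaccine, and remeasuring her box wouldn't remove such a gap. There is little evidence on how common this is, and no established cause.

So I need full-length rabbits this autumn too, on her regimen. I'll randomize a single batch among both versions and negative controls, and bleed at the same interval after the last dose. Her spreadsheet gives me a spread of log EC50 for sizing groups against the smallest gain we'd care about.

I'll assay everything together on balanced plates, using one tag-free ELISA antigen and converting to mass with affinity-purified specific IgG. Multiplying each titrated IgG concentration by that rabbit's specific-to-total ratio lets me interpolate its EC50, or state a lower bound if inhibition stays under 50%.

Her samples will run separately to check my assays. I'm amending the proposal so that the EC50 ratio, its confidence interval and the antibody levels all come from autumn rabbits.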